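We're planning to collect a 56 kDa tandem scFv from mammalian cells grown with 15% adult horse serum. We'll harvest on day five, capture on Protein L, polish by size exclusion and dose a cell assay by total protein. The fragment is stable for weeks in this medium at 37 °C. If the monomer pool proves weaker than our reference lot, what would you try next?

Most people would blame degradation before harvest, but that stability makes it unlikely. My concern is that a fraction chosen by migration is being treated as one substance. Anything moving at the same rate joins the tally for the molecule you wanted. People measuring lipid attachment to the protein LC3B meet this when a lipid-free intermediate shares the product's band, making even an inactive reaction look productive.

If serum protein shares your monomer peak, each dose will contain less fragment than you think, and a sound batch will appear weak.

I can only suspect this for horse serum. With bovine plasma, though, Protein L eluates can contain IgG despite the resin's reputation, along with albumin–product complexes and a roughly 50 kDa kappa species that sizing leaves with the monomer.

So test your eluate with a horse IgG ELISA. If it is positive, exchange into PBS at pH 7.2 and add Protein G before sizing. An Fc-free fragment should pass through while the IgG binds, and you should confirm both.

Whatever the ELISA shows, run 500 ng of each monomer fraction on silver-stained gels that resolve 50 from 56 kDa, with reduced samples for comparison. A band that moves to about 25 kDa would suggest light-chain dimers. Blot for albumin too, then repeat the cell assay with the cleanest fractions.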